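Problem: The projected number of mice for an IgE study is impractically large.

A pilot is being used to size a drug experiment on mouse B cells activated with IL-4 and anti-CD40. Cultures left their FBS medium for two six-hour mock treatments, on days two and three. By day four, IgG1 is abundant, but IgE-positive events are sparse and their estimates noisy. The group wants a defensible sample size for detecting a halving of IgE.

IgE percentages in these cultures depend partly on glucocorticoids from the serum, whereas IgG1 percentages hardly do. Even brief serum-free treatments can therefore shrink the IgE baseline and worsen relative counting error. Adding mice would only measure that depleted baseline more precisely.

Repeat the pilot before calculating power:

1. Allocate cells from every animal to unbroken serum (A), mock treatments alone (B), and mock treatments with corticosterone or dexamethasone (C). Try 100 ng/mL and neighboring doses, as the optimum is not established. Hold stimuli, washes and solvent constant.

2. On day four, clear receptor-bound IgE using 0.1% trypsin for a minute, add cold serum, fix, and stain both isotypes intracellularly.

3. Select the dose at which (C − B) / (A − B), calculated from IgE percentages, approaches one. Do not inflate the baseline with extra steroid.

4. Estimate the baseline and variability under that condition, and recalculate the sample size. Specify that same dose for drug and vehicle wells.

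If A and B are similar, look elsewhere for the low counts.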